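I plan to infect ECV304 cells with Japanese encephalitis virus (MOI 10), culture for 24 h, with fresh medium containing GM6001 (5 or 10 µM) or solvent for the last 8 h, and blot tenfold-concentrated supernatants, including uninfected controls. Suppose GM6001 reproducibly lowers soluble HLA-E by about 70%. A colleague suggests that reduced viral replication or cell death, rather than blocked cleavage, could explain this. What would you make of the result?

The timing is what I'd look at first. At an MOI of 10, nearly every susceptible cell is infected at the outset, so the signal depends little on further spread. The drug arrives at 16 h, after roughly a full replication cycle, when viral proteins and the host response are already established. Changing the medium also removes previously shed HLA-E, so I am comparing release over the same eight hours from equally infected cultures.

For reduced replication to explain a 70% fall, GM6001 would have to inhibit the virus and then let the existing shedding stimulus decay very quickly. At a roughly steady release rate, even a complete shutdown would have to occur within about two and a half hours. That seems unlikely for a zinc-binding hydroxamate, particularly as the viral protease is a serine protease. Direct metalloproteinase inhibition, by contrast, should begin within minutes. The dose supplies 5 to 10 nmol per ml against roughly picomoles of enzyme at most, so the inhibitor will not run out. Similar effects at both doses could simply mean that inhibition is near its plateau.

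Cell death faces a similar numerical problem. I would need to lose about 70% of the producing cells immediately, or more if they died gradually. Eight hours at these concentrations is usually well tolerated, and such destruction would be obvious beside the solvent control. Dying cells would also tend to release full-length HLA-E in membrane fragments, adding signal above the smaller cleaved band.

I would therefore read the result as good evidence that most HLA-E release in this window depends on metalloproteinase activity, most simply through cleavage from the surface. Viability and viral titre from the same wells would answer your colleague, and I expect both to be little changed. Because GM6001 is broad-spectrum, it does not identify the enzyme, and the remaining 30% could reflect incomplete inhibition or another release route.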